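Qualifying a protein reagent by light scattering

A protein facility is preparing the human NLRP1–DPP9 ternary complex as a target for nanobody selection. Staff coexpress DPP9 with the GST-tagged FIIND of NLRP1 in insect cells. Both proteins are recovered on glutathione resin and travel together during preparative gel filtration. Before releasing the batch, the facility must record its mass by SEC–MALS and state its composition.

A certificate based on copurification would describe a ternary complex that is essentially absent. That complex contains DPP9, a whole FIIND (ZU5 plus UPA), and a second, free UPA. Autocleaved FIIND holds together so tightly that it supplies too little of this third component. It still copurifies with DPP9, but the binary interaction is weak, with a Kd of about 2–4 µM. Occupancy equals F/(Kd + F), so dilution to a free FIIND concentration, F, of 0.5 µM leaves roughly 15% of sites filled.

The remedy is to express UPA separately. Add a third virus encoding SUMO joined directly to UPA at residue 1213, which lets cellular proteases expose the native N-terminus. Capture through GST, remove the tag, and discard void and oligomer fractions during gel filtration.

Because experience varies between laboratories, analyze both batches by SEC–MALS at 0.5–1 mg/ml. The original should give bare DPP9 dimer, at 190–200 kDa. The new batch should give a double peak whose leading part, fitted separately, is about 250–265 kDa.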